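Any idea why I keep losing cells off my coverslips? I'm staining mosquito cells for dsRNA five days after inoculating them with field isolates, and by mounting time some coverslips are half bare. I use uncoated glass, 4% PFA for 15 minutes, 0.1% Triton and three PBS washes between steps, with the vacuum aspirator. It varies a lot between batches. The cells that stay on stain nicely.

Most likely you're washing them off. Mosquito cells grip bare glass weakly, and by day five they are often overgrown and lift in sheets. I'd make these changes, in order:

1. Coat the coverslips. Use 0.01% poly-L-lysine for 30 minutes, rinse with sterile water and dry. If that isn't enough, try concanavalin A at 0.5 mg/ml.
2. Put the aspirator away. Pipette slowly against the well wall, leaving a little liquid so the cells never dry. Skip the wash before fixation by adding an equal volume of 8% PFA directly to the medium for 10 minutes, followed by fresh 4% for another 10.
3. Seed fewer cells. Aim for 70 to 80% confluence at fixation.
4. Allow for cytopathic effect. Some isolates may loosen cells, which could explain the batch variation. This is likelier if you use C6/36, which lack antiviral RNAi and can be damaged even by otherwise harmless insect viruses. Fix those cultures on day two or three, when dsRNA is usually detectable.

To tell these apart, check mock and infected wells before fixation, after fixation and after the final wash. Gaps appearing during staining point to handling, crowded mocks already peeling point to overgrowth, and loss confined to particular isolates points to virus or inoculum toxicity.

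If you need day five and still lose cells, infect in ordinary plastic wells and reseed onto coated coverslips the day before fixing.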